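A tool that acts on living cells can move the baseline in every group at once. For example, the actin label Lifeact-GFP can partly correct a yeast mutant's shape, probably by changing actin dynamics. Treated and untreated cells both start partly rescued, so a supplement's benefit may be missed.

Apply this to a plan.

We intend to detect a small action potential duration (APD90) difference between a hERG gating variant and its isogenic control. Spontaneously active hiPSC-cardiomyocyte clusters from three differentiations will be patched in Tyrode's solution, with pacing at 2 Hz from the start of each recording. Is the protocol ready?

Again, something applied to all samples influences the outcome and could conceal a difference.

| Role | Yeast | Clusters |
|---|---|---|
| Tool | Label | Stimulus |
| Outcome | Shape | APD90 |
| Possibly missed | Supplement's benefit | Variant's effect |

The protocol needs changing. Pacing can narrow the APD gap, probably by triggering beats before late-diastolic voltage differences build up. Separately, fast rates tend to lose long-APD clusters.

Start with 1–2 unpaced minutes, without holding current. Analyse spontaneous APD90, take-off potential and upstroke velocity, checking cycle length before interpreting them. Then pace at 1 Hz and, where possible, below. Prespecify both APD90 endpoints and correct for two tests.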